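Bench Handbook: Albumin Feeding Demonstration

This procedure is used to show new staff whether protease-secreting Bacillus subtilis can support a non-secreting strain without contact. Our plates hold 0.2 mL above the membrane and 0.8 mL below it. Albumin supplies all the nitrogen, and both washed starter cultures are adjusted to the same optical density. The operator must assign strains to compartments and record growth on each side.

1. Divide non-secretor volume by total volume, because at matched densities this gives their population share: 20% if placed above, 80% if below.
2. Load secretors below to show rescue. Placement looks arbitrary, but 80% non-secretors can stop measurable growth on both sides, probably by draining the released nutrients.
3. Keep that placement while varying cell ratio and albumin concentration, because results differ between laboratories, and mixtures in other systems can match or surpass secretors alone.
4. Read every mixture to its own plateau, since stopping with the controls can make slow growth resemble low yield.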